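Dear colleague,

Anyone studying the yeast prion Sup35 would assume that a tagged fragment, expressed at natural levels, merely reports on the aggregates it enters. Yet it can wipe out a mutation's effect on their size, possibly because it recruits chaperones that make up for poor fragmentation.

Neurophysiologists place similar trust in a quiet, stable recording. But their pipettes may spill nucleotides that suppress synapses before measurement begins, and connected neurons can then be scored as unconnected. In both cases, a convincing absence may be the work of the instrument.

That brings me to your project.

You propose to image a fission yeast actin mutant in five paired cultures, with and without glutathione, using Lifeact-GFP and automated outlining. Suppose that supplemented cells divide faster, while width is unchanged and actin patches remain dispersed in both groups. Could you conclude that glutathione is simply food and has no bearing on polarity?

You would be inferring an absence from cells that all contain a probe of the affected machinery, and such a probe can remove a difference before you look. Lifeact is your fragment or pipette, and rescue is your missing signal. It more closely resembles the fragment, because it can partly correct a mutant's shape. You might thus overlook a real benefit. Dispersed patches offer no reassurance, since shape can improve while they stay scattered.

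Masking is a suspicion drawn from one mutant, so please test it. Measure calcofluor-stained width at the septum in wild type and mutant, with and without reporter and glutathione. If Lifeact changes baseline or response, use the untagged results. If clearly defective untagged cells grow better without narrowing, the reporter is not the explanation.

Even then, “food” needs its own test. Delete a glutathione-degrading dipeptidase and measure growth across twofold dilutions. A higher dose requirement would suggest nutrition and stronger rescue would favour the intact molecule, while no change is ambiguous because glutamate can be released without this enzyme. Then image that background at an effective dose, with untreated double mutants alongside.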